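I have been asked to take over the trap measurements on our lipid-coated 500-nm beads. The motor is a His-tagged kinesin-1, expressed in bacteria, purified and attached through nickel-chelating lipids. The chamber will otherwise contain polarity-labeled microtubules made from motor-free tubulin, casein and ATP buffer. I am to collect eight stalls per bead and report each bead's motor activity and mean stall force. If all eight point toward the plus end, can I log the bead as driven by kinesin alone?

What could a run of one-way stalls be hiding? With rat brain or Dictyostelium releasate, a lipid-coated bead can pick up both kinesin and dynein. Such beads usually pull one way during a placement, and many pull the other way once lifted, released and returned to the microtubule. In those preparations I would retest before naming a bead's motors.

That problem requires an opposing motor on the bead, though. Mine get a single purified kinesin made in bacteria, which have no dynein, and nothing else in the chamber supplies a microtubule motor. If reversal comes from rotation bringing other motors into reach, rotation here can only bring more kinesin. If it comes from resetting a contest between teams, there is no opposing team to take over.

So the ordinary reading is right, and the ingredients themselves establish it. I will place each bead once, collect its eight stalls, and multiply each plateau displacement by the trap stiffness. I will report the mean force and log the plus-directed beads as driven by kinesin alone.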